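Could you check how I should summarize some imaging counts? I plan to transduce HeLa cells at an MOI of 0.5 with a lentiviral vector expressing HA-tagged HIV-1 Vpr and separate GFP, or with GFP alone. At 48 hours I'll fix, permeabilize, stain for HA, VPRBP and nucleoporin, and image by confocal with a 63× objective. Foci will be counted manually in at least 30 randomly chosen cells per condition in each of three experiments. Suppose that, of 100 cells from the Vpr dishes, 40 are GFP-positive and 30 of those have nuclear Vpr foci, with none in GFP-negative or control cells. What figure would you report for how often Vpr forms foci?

The first place cells drop out is transduction. At an MOI of 0.5, you would expect about 39% to receive at least one vector, which matches your 40 GFP-positive cells in 100. The other 60 mostly had no chance to express Vpr, so including them would mix delivery efficiency with focus formation. If GFP were missing many expressing cells, you would expect some GFP-negative cells with foci, and you have none.

Next the protein is made with its tag, which could in principle encourage clustering. HA is only nine residues long and has no appreciable tendency to self-associate, whereas Vpr itself oligomerizes and binds nuclear partners. The tag is therefore an unlikely cause of foci in most expressing cells. Because you fix before permeabilizing and staining, there is also little opportunity for the protein to wash out or for antibodies to cluster it, and the clean controls argue against staining specks.

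At the microscope, a single optical section could leave foci above or below the plane. That mainly affects the number per nucleus, and changes a yes-or-no score only in cells with very few foci. Looking through the nuclear depth, with nucleoporin marking the boundary, covers it.

I would report that 75% of transduced, GFP-positive cells (30 of 40) had nuclear HA-Vpr foci at 48 hours. Give the 40% transduction rate separately, and state that no foci appeared in GFP-negative or GFP-only control cells.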